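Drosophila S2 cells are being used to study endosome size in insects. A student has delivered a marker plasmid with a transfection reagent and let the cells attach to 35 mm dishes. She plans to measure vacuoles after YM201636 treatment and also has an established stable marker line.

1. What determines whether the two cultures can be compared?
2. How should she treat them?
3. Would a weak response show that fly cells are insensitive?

1. Vacuolation depends on the dissolved dose, and transfection reagents can cause YM201636 to precipitate. Because residue survives a simple medium swap, the transient culture could receive less drug than the stable line.

2. She should wash at least three times before treatment, each time gently adding about 2 mL of drug-free complete insect medium at culture temperature, rocking, and removing it without drying the cells. She then adds inhibitor made up in fresh medium and begins timing. The stable line should not need washing for its own sake, but here it and all other controls are washed to match.

3. It would not show that by itself. She must establish concentration and timing in washed S2 cells, since mammalian conditions may not transfer. She should also look for precipitate after addition and before imaging, alongside a transfected vehicle dish, and compare dosed mock-transfected and untransfected cells. Particles or reduced vacuolation after mock transfection call for extra washes first. The concern stems from bench observation, and whether her particular reagent causes it is uncertain.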